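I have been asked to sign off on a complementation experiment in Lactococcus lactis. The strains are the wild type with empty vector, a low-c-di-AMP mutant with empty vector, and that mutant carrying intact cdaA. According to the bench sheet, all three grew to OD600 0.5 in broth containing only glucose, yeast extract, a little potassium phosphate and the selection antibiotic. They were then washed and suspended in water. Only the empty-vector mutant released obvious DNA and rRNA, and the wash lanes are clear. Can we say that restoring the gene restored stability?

The claim depends on an empty lane, so I should ask whether anything besides the gene could have kept those cells intact. That could happen if the complemented strain had been harvested from glucose-M17, heart infusion or broth with added NaCl. Growth in those media can protect a fragile mutant through the washes and the shock.

The sheet rules that out. All three finished in the same unsalted glucose-yeast extract broth, and the uncomplemented mutant lysed after growing in it. I have no reason to regrow anything in a different medium, and I can take the gel at face value.

What remains is routine. Harvest densities match, the vector is controlled for, and the clear washes argue against nucleic acid having been lost early. I will confirm equal loading and ask for the usual repeat with independent transformants.

My wording will be that intact cdaA reduced lysis in water to a level indistinguishable from the wild type on this gel. I will name the broth in the legend and keep the claim qualitative.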